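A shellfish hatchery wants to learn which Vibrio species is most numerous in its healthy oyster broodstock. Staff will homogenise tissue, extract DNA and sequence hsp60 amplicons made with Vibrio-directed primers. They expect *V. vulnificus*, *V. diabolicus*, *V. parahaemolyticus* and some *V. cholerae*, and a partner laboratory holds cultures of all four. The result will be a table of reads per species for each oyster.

**1. Must the species with the most reads have the most cells?**

No. In cultured mixtures, *V. vulnificus* and *V. cholerae* are inflated just over twofold at a tenth of the cells each, *V. parahaemolyticus* is mildly inflated, and *V. diabolicus* is undercounted severalfold. Ranks can therefore reverse. The bias in oyster tissue, or when the first two are rare, is still unknown.

**2. How should the hatchery check its assay?**

It should have counted cells combined in replicated balanced and unbalanced mixtures, then extracted and amplified like the tissue. If the mismatch matters, a correction is worth trying. Divide read share by cell share in the balanced mixture to obtain each efficiency, divide sample shares by those efficiencies, and rescale to total one. Try a range of efficiencies for uncalibrated species, and confirm that the unbalanced mixtures are recovered. Halving reads for species with two hsp60 copies is no substitute, as copy number cannot explain the whole distortion.

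**3. What belongs in the report?**

Even a correction that works on cultures is unproven in oysters. The hatchery should lead with read shares and state that *V. vulnificus* and *V. cholerae* may be overrepresented.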